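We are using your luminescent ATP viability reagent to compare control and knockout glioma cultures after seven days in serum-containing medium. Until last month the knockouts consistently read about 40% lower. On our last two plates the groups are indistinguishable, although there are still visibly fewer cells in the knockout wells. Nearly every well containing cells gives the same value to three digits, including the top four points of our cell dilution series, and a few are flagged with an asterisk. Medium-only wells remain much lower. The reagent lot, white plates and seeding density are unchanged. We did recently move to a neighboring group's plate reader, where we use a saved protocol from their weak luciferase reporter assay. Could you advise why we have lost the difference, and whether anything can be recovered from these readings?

The detector is almost certainly saturated, because a protocol for weak luciferase uses too much gain or integration time for this bright assay. The asterisks probably mark overflow.

1. Copy the protocol and lower the gain, or set it automatically on your brightest well. Try 0.25 to 0.5 seconds of integration.
2. Confirm that your dilution series is linear again.
3. If it still plateaus, use the reader's attenuation option, or dilute all lysates equally in a 1:1 mix of medium and reagent.

Unfortunately, the saturated values cannot be recovered, so exclude those comparisons. If the plates are only a few hours old, reread them with the new settings, using the dilution series to check linearity. Otherwise, please repeat the experiment.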